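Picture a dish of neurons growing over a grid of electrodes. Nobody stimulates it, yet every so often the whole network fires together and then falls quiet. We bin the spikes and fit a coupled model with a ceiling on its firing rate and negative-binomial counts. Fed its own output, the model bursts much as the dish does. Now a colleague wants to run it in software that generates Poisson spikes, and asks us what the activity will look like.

These bursts arise when mutual excitation holds firing near its ceiling. Up there, extra spikes achieve little, but several empty bins can break the loop. So overdispersion appears chiefly to stop bursts, although intuition says it starts them. Remove it with the parameters untouched, and expect frequent, prolonged bursts. Refit under Poisson, and expect very few, apparently because the new couplings cannot sustain them.

To preserve the behavior, multiply each electrode's Poisson mean, in every bin, by a fresh Gamma(shape r, scale 1/r) draw, using your negative-binomial shape r. Support for this account is thin, so simulate both ways and time the bursts.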